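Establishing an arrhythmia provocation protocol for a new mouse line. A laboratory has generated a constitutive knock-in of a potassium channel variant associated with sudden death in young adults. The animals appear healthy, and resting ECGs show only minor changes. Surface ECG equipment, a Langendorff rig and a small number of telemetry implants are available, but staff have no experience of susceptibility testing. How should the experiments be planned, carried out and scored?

Use adrenergic challenge under surface ECG as the screen, Langendorff pacing as the main test, and telemetry for confirmation. First check that the channel matters in adult mouse ventricle, since KCNQ1 and KCNH2 contribute little there.

- Plan on 12 to 15 mice per genotype for large effects, using littermates of both sexes. Agree humane endpoints and practise on wild types, ideally with an experienced laboratory.

- Under 1.5% isoflurane at 37°C, record five minutes of baseline, give isoproterenol at 2 mg/kg intraperitoneally, and record for 20 minutes.

- A week later, perfuse the hearts at 70 to 80 mmHg and stabilise for 15 minutes. Pace at twice threshold, using eight beats at 100 ms followed by up to three extrastimuli, shortened to refractoriness. Add bursts and pauses, then repeat with 100 nM isoproterenol or 3 mM potassium.

- Implant both genotypes, allow ten days of recovery, and record for 48 hours before testing the patients' trigger, such as exercise or startle. If sympathetic neurons also express the channel, do this even if the earlier tests are negative, since isoproterenol and isolated hearts could miss a trigger arising in the nerves.

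Score blind, defining ventricular tachycardia beforehand as at least four consecutive ventricular beats, and inducibility as episodes in two of three trials. Compare the proportion of inducible animals by Fisher's exact test and report episode duration. Give every heart the same protocol, because sufficiently aggressive pacing also induces arrhythmia in normal hearts.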